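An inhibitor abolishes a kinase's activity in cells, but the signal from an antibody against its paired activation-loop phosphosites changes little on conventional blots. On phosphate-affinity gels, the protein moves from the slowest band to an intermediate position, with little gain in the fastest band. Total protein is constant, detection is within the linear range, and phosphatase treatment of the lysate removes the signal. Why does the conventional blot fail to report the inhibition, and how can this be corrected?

The antibody most likely recognises the singly phosphorylated loop as well as the doubly phosphorylated form. The intermediate band suggests that the inhibitor causes loss of one phosphate while the other remains. Both forms comigrate on a conventional gel, so the rise in one offsets the fall in the other and the signal barely changes. Phosphatase removes both phosphates, so that control establishes phosphate dependence without showing that both are required.

This pattern is expected if an upstream kinase supplies one phosphate and autophosphorylation supplies the other. Less likely, the loop stays fully phosphorylated in the inhibited enzyme and the shift reflects loss of a phosphate elsewhere.

To distinguish these, run wild type and each single-site mutant, with and without inhibitor, on a phosphate-affinity gel, probing for both phospho and total protein. A mutant that comigrates with the intermediate band and still binds the antibody supports the first explanation. Confirm with dot blots of unphosphorylated, both singly phosphorylated and doubly phosphorylated peptides.

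For quantification, use the total antibody on phosphate-affinity blots and report the slowest band as a fraction of all forms, washing the gel in EDTA beforehand to improve transfer. To measure the loop directly, digest with a protease that preserves the epitope and keeps both sites together, add a heavy isotope-labelled standard for each form, and capture with the present antibody. Mass spectrometry separates the single and double forms by 80 Da, so quantify each against its own standard. Locating the remaining phosphate requires MS/MS.

For conventional blots, switch to an antibody validated for the sensitive site or the dual form, or deplete the present one, if polyclonal, against the singly phosphorylated peptides. If the loop proves unchanged, measure a direct substrate instead.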